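A network modeller would naturally assume that scrambling learned connection strengths removes only what was learned about wiring. In simulated spiking networks, it can also deprive heavily driven neurons of inhibition, probably making activity unstable. Performance crashes, although random wiring with the trained balance of excitation and inhibition can recover nearly all the benefit.

The general point is that a disruption can take supporting conditions away along with its target. A fair test keeps those conditions supplied.

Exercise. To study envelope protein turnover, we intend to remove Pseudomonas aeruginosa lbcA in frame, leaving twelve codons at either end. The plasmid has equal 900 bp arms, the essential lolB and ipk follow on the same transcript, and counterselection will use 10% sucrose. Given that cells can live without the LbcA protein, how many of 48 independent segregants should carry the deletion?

Solution. Answering 24 assumes that the discarded material does nothing else. If it also maintains something vital, its loss will cost far more than the intended function is worth. LbcA matches the learned wiring, and expression of lolB and ipk matches the balanced activity. Losing an internal promoter or transcript stability would deplete the mutants and falsely suggest that LbcA is required.

The analogy can't give the size of the shortfall. From limited experience of this locus, expect possibly none, despite the preserved frame. Replacement with aacC1 is recoverable, but only when it reads towards lolB, probably because its promoter restores transcription, an untested explanation. Clone it that way between the same arms, with no terminator, keeping lolB's ribosome-binding site and start codon. Plate on sucrose and gentamicin, confirm the absence of vector and intact lbcA, and leave the cassette and its promoter in the chromosome.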